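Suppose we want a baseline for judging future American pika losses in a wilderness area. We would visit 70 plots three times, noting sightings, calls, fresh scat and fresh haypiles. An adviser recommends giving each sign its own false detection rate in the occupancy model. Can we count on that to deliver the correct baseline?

No. It lowers estimated initial occupancy by about a quarter relative to the standard pooled model, but which is more accurate is unsettled.

An occupied plot (z = 1) yields sign s with probability p_s. An empty plot yields a record of it with probability f_s. Combining these cases gives y_s ~ Bernoulli(z·p_s + (1−z)·f_s). Some records can now be attributed to empty plots, so occupancy falls.

To make the rates estimable, grade observations as ambiguous or unambiguous, fixing f_s = 0 for the latter, such as sightings. Fit with and without false positives, and publish both baselines.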